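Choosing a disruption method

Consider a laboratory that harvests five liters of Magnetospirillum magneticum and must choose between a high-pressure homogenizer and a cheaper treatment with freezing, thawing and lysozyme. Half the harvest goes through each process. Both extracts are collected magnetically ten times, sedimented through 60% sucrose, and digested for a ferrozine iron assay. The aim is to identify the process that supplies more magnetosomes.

Most workers would pick whichever gives more iron. Yet this purification can retain intact bacteria, whose iron is only about 25–45% magnetite, allowing the inferior process to win.

Determine the intact fraction, u, from permeant DNA staining before and after treatment. Apparent yield exceeds true yield by the factor 1 + k × u / [f × (1 − u)], where f is that magnetite fraction and k is relative cell recovery, between 0 and 1. Equal recovery and 90% breakage imply a 25–45% overstatement. This estimate remains unvalidated, so search for cells by electron microscopy and repeat disruption and purification until none appear before comparing iron.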